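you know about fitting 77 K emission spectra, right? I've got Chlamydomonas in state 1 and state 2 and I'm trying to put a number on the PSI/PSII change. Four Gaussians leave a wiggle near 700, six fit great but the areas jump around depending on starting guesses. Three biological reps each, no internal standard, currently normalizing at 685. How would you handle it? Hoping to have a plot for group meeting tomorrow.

I'd skip the Gaussians for tomorrow and report the PSI/PSII peak ratio, roughly F715/F685. Areas that depend on starting guesses aren't determined by your data, however good the fit looks.

- Subtract the blank or baseline, and keep normalizing at 685 nm.
- Average over fixed windows, say 683 to 687 and 712 to 716 nm, centred on your peaks and identical for every spectrum.
- Calculate one ratio per culture and state, averaging technical repeats first. If each culture was split between treatments, divide its state 2 ratio by its state 1 ratio.
- Plot mean spectra with SD shading beside the three pairs of ratios joined by lines. Quote the mean fold change and range. Any paired t test is best done on log ratios.

Without a standard, call it a change in relative PSI/PSII emission, since you can't separate PSI gain from PSII loss. Also check that chlorophyll concentrations were similar and low, around 5 µg/mL or less, because reabsorption suppresses 685.

If you need areas later, fit all six spectra globally with shared positions and widths. Try bands near 680, 686, 695, 702 and 714 nm plus a broad vibronic tail, and check stability from multiple starts. The wiggle could be real antenna emission, and a state 2 minus state 1 difference spectrum will help show whether it changes.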